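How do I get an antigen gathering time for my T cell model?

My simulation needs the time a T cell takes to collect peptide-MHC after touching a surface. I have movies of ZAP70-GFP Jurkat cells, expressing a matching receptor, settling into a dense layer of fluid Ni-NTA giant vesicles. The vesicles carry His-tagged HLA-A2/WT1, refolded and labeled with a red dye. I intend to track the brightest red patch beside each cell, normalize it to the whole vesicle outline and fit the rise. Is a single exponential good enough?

Before choosing a curve, establish which patches the cells made. Refolded, labeled class I MHC can make neighboring vesicles adhere and concentrate at their junctions. In a dense layer, your tracker may pick a patch that was already there, making gathering seem instantaneous. Such patches also inflate your whole-outline denominator.

1. Most importantly, image the HLA vesicles without cells at the loading used in your movies, and test any other coat protein alone too. If starting afresh, incubate 1.25–2.5 pmol protein with roughly 1.6 µg lipid in 200 µl for 30 minutes.
2. Prepare CD58-only vesicles to show what no binding looks like, and a mixture of CD2 and CD58 vesicles to show real binding.
3. At vesicle pairs, calculate R = I(contact) / [I(free A) + I(free B)] using mean intensities minus background. Passive overlap gives 1, as a lipid dye should. Compare means from at least three preparations. Any excess with HLA alone is your self-binding baseline.
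4. If you calibrate against receptor-coated vesicles, color them differently and score HLA–HLA and HLA–receptor pairs separately.
5. Take frames before adding cells, and exclude cells that land on existing patches. If the model assumes an initially uniform coat, dilute the vesicles and film again. For each frame, divide the cell contact intensity by the free membrane of that same vesicle, leaving out its junctions with other vesicles.
6. Check that ZAP70 is recruited, and that a weaker peptide on HLA-A2 reduces both recruitment and enrichment. Self-binding batches can still pass this test and be used.

Now fit those traces, and inspect the residuals to judge the exponential.

This behavior is documented by only one group and may reflect native association, refolding, dye or aggregation. You can probe that with freshly size-excluded protein, mostly unlabeled protein and a density series. Do not build it into your model as a property of living cell membranes.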